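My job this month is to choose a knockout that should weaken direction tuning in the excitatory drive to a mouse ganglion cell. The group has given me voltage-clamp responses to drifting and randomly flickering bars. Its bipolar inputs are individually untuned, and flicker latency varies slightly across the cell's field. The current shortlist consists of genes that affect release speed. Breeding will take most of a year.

I can't choose until I know which input property matters. That latency shift could coexist with gradients in field size, orientation or surround that the pooled current hides. Simulations make these nearly as effective as release timing, though their prevalence in tissue is unknown.

First I'll image glutamate terminal by terminal during bar noise at multiple orientations and fit spatial and temporal profiles. Once their sum predicts fresh motion responses, I'll make one property uniform at a time. Whichever change removes the most tuning will guide the shortlist.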